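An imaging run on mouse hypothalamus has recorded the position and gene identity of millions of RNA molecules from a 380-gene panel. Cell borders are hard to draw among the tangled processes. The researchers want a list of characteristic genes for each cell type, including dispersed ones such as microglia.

Cell-sized bins seem natural, but they catch sparse fragments. Fragments rarely show a cell's markers together, so independent component analysis (ICA) can return single genes as components. Counts grow with area, so 40 µm bins average sixteen times the transcripts of 10 µm bins. Because ICA unmixes sources, dispersed types remain recoverable.

It follows that genes per component should guide width. Run ICA on normalized bins from 10 to 90 µm, counting genes loading at least three standard deviations from each component's mean. Stay safely above the width where one-gene components multiply.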